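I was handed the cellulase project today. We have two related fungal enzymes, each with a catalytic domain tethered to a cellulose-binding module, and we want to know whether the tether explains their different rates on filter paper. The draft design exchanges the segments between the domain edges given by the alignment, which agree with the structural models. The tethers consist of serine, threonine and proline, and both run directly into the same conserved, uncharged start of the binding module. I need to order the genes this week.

Could anything besides the tether travel with this swap? That happens when a linker adjoins a charged motif that is longer in the donor, so that exchanging equal numbers of residues carries part of the motif across. I would then have to align the motifs as units and cut outside them.

These modules begin identically, with no charged run, and the models confirm the edges. There is no extra motif residue to misassign. I will order the genes as drafted and compare them with the parents at equal enzyme concentrations.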